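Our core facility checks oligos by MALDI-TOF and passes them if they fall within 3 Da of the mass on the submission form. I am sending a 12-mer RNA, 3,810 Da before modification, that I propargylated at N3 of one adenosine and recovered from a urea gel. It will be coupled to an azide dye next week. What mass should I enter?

Enter 3,838 Da. The crude adduct is +38 Da, but during denaturing gel purification its ring opens to a formamide (+56) and then deformylates, leaving +28. Entering 3,848 would fail good material.

Spot crude, purified and unmodified RNA, and inspect 3,838, 3,848 and 3,866, since this pathway is inferred and its rate is unknown. The resulting aminoimidazole still clicks, which you can confirm by a biotin azide gel shift, although its nucleoside is easily missed at 260 nm in digests. For N3-methyl or N3-allyl RNA, expect only partial conversion.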